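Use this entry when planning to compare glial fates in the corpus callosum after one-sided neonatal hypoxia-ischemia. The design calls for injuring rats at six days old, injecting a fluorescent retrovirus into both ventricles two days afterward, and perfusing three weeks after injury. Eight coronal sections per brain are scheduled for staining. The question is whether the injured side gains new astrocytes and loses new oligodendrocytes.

1. Count all labeled cells in a few pups first, because the injured side will have fewer. Calculate R, injured over contralateral, 48 hours after injection and at perfusion. Check the baseline against hypoxia-only shams.
2. Let endpoint R set the workload. If it is near 1, keep eight sections per side. If it is low, try about 8/R on the injured side to make up the cells.
3. Count EdU-positive subventricular cells in littermates on injection day, since the gap most likely reflects lost dividing progenitors. If early R matches the injured-to-contralateral EdU ratio, keep that working explanation. If it is lower, examine apoptosis in labeled cells and check delivery. If R drops later, look at survival, proliferation and migration.
4. Record every fate as a percentage and a count per matched section, because percentages hide the reduced total.
5. Multiply endpoint callosal R by each fate's injured-to-contralateral ratio of fractions. Report a gain in labeled cells if the product is clearly above 1, and a loss if it is clearly below.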